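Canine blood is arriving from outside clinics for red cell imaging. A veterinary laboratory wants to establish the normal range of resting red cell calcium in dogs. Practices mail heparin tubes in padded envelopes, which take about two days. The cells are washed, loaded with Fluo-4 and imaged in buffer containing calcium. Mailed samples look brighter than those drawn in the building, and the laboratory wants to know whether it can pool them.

Do not pool them yet. The likely cause is warm transit, during which red cells use up glucose, lose ATP and become leaky to calcium. Warm EDTA fails too.

The main fix is to recollect into fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerate promptly and ship at about 4°C, with padding against freezing. Cold slows deterioration, while CPDA supplies fuel that plain citrate lacks. Human cells can hold their baseline this way for about three days.

Then confirm the fix.

1. Send identically handled blood from a known healthy dog in each parcel.
2. Wash and load with glucose and calcium present. Calcium may overshoot initially, so fix your reading time on the plateau of a time course.
3. Check for lost fragile cells: percent hemolysis = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.
4. Read local canine blood fresh and after 24, 48 and 72 chilled hours with occasional shaking. Divide by each dog's fresh value, and allow only delays with drift well below the differences you need to detect.

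That last check is essential, because the evidence is limited, comes from human blood and varies between laboratories.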